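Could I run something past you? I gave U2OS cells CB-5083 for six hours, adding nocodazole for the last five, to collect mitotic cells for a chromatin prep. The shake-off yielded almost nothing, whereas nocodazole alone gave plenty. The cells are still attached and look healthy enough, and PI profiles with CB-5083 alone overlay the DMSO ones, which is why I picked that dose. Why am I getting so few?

Most likely CB-5083 is keeping the cells from reaching mitosis. Inhibiting p97 appears to slow every phase at once, so a six-hour PI profile can look normal even when cells are barely advancing.

To check, compare nocodazole with and without CB-5083, pooling floating and attached cells and staining for phospho-histone H3 and DNA. Few positives would support blocked entry, while plenty would mean mitotic cells aren't detaching and need firmer tapping. To test whether a dose lets cells advance, label with 10 µM EdU for 30 minutes, wash into drug or DMSO, and compare the labelled cells' DNA gain over six hours.

For the prep, I'd reverse the order. Shake off after nocodazole alone, then add CB-5083 for one to two hours, still in nocodazole, confirming inhibition by K48-ubiquitin accumulation. A thymidine block and release beforehand will boost yield.

If p97 must be inhibited during entry, try 9 µM RO-3306 for 18 hours, then wash out into nocodazole plus CB-5083 for an hour.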